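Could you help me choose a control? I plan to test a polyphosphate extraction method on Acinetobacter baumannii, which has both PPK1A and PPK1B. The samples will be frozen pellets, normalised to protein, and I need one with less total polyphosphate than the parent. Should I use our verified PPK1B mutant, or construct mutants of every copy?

Choosing one knockout from a family is risky when depleted product is taken to mean that all the family's functions are gone. A minor producer can still control a behaviour. In your species, removing PPK1B can deplete polyphosphate yet spare biofilm, and removing PPK1A can do the opposite. This is unexplained, and anyone judging a drug target should check it, as results differ among labs.

Your question, however, ends at the amount in the pellet. PPK1A may well go on supporting biofilm, but that cannot change whether a sample contains less polyphosphate. Use the PPK1B mutant, see that it reads below the parent as you would with any low control, and carry on.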